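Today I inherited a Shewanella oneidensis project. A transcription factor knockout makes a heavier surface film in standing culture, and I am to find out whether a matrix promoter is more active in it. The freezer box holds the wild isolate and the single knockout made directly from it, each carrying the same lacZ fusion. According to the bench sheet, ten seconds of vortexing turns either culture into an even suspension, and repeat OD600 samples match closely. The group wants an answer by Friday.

The usual approach is to compare Miller units in parent and knockout, and its weak point is the division by OD600, which becomes unreliable when cells clump. People often get around that by deleting a matrix biosynthesis gene in both strains. Such a deletion can alter the regulator's effect on the promoter, so a convincing difference may nearly disappear in cells that make matrix. Support for that concern is limited, but if I had been given such strains, I would check by measuring the regulator's effect with and without the deletion.

That is not what is in my box. The parent is the wild isolate, the knockout lacks only the transcription factor, and both disperse on vortexing. I already have the matrix-producing pair, and I can measure its density. Building two more strains would add nothing to this question, so I will run the ordinary assay.

1. I will start several independent cultures of each strain and grow them side by side, standing, until the films differ.

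2. I will vortex each entire culture, film included, and read OD600 on duplicate samples.

3. I will permeabilize a measured volume, add ONPG, time the reaction, stop it once it is yellow, and read A420 and A550.

4. My activities will be 1000 × (A420 − 1.75 × A550) / (minutes × mL assayed × OD600).

5. I will compare log activities with a t test, counting each culture once, and report both the ratio and the difference in Miller units, with confidence intervals.

A clear increase will mean that the factor normally holds this promoter down, directly or indirectly, under these conditions. If there is little change, other matrix components are the next place to look. The two strains go into medium tonight.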